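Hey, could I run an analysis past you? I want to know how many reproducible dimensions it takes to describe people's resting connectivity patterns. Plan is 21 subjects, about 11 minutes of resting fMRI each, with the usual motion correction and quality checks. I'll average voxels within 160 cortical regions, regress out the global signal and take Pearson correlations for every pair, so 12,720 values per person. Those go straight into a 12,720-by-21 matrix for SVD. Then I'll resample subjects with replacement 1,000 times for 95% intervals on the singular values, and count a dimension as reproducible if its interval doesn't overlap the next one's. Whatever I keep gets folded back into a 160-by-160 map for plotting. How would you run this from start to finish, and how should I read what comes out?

SVD of an uncentred matrix picks out what the columns share, so your first dimension will essentially be the group's average connectivity map.

Could resampling alone create a dominant dimension? Unrelated columns this long are nearly orthogonal, and global signal regression removes most of their common positive offset. Drawing someone k times then scales their singular value by √k. The most repeated subject typically appears three or four times and the runner-up two or three, so those intervals would overlap. By contrast, if half of each person's pattern variance is shared, the first value is roughly two to three times the second even after resampling. A clear gap is real.

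So compute the correlations, stack the upper triangles, decompose, and repeat on 1,000 resamples of whole columns. Take the 2.5th and 97.5th percentiles at each rank, and fold the retained left singular vectors into symmetric maps, whose signs are arbitrary. Expect one well-separated dimension showing the familiar resting networks, probably followed by overlapping ones that 21 subjects cannot tell apart.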